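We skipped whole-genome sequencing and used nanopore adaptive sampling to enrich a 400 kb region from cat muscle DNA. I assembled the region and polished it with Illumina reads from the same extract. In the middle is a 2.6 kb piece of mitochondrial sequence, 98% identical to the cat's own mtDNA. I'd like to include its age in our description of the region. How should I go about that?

First pull that interval, by its flanks, from independent cat and wildcat assemblies, and score every version against the same mitogenome. You need matching identities as well as matching locations. Muscle yields plentiful mitochondrial reads, and polishing may have copied their bases into your insert. That route is suspected rather than proven, but a 90% copy raised to 98% dates about fivefold too young. If the others also give about 98%, proceed. If they fall several points lower, make a fresh consensus solely from nanopore reads reaching into unique flanking DNA, and date that.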